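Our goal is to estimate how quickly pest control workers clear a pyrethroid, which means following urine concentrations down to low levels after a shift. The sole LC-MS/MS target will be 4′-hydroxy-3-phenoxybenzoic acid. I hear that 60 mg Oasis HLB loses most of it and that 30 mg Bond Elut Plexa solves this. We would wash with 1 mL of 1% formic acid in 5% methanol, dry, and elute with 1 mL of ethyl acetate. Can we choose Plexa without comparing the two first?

Yes. With urine and the steps you describe, Plexa recovers that metabolite completely, while HLB leaves you with around one part in ten. Such a loss would push your late samples toward the quantification limit and cut short the curve you need for an elimination rate. Overly strong binding or leftover water might explain HLB's behavior, but your choice is the same under either explanation.

A comparison would be needed if you had other targets. For example, 5-hydroxy-imidacloprid is mostly lost on Plexa despite full recovery on HLB. You would also measure before switching if your matrix, bed mass, wash or eluent differed. None of that applies to your plan.

During normal validation, document recovery on Plexa alone by spiking three urine portions before the cartridge and three eluates before evaporation, then taking 100 times the former area over the latter. Use a labeled analog if your pool contains the metabolite. Check ion suppression against a solvent standard as well, because it can still limit how late you can usefully sample.

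Go ahead and order the 30 mg Plexa.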